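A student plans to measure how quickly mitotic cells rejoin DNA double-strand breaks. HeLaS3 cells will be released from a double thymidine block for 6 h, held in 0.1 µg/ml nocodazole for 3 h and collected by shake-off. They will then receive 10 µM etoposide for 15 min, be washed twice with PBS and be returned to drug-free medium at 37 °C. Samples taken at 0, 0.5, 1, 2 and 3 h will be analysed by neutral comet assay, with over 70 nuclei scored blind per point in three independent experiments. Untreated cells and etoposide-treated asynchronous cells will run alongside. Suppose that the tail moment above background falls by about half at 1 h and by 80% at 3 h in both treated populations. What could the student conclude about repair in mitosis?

A comet repair time course is usually run on interphase cells, and it assumes that the cells stay in much the same state while their breaks disappear. Mitotic cells will not do that here. The washes remove nocodazole along with etoposide, and after only 3 h of arrest, HeLa cells should rebuild their spindles and mostly divide within roughly one to two hours. Topoisomerase II poisoning may delay some or cause chromosome bridges, but it cannot be relied on to hold them. Most would need to remain mitotic for the curve to describe mitosis, whereas the later samples will probably be largely G1 cells, in which end joining is fully active.

The method also assumes that a shrinking tail reflects repair. Etoposide traps topoisomerase II on cleaved DNA, and denaturing lysis can expose these protein-held complexes as breaks. After washout, the enzyme reseals many of them itself, without any repair pathway. This could explain much of the early fall in both populations, so even the 0.5 h sample is ambiguous.

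Finally, tail moment depends on how DNA is packaged, and condensed chromosomes may migrate differently from interphase nucleoids. Lysis removes much of that difference, so this is probably the smallest problem, but the background should still come from untreated shake-off cells released for the same time.

The student could conclude that etoposide-induced lesions formed in mitosis largely disappear within 3 h of release, at about the same rate as in asynchronous cells. That would not show that breaks are repaired during mitosis. To test this, keep nocodazole in the treatment, washes and recovery medium, and confirm at each time point that cells remain mitotic by phospho-histone H3 staining and chromosome morphology. Using ionizing radiation, or testing dependence on DNA-PK, would then help separate true rejoining from topoisomerase reversal.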